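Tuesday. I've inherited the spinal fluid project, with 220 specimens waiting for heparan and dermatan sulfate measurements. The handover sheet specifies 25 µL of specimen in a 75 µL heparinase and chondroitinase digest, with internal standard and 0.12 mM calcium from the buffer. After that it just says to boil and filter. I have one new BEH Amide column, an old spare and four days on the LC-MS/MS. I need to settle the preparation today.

I must get EDTA into the finished digests before they go on the heat block. For 2.5 mM from our 25 mM stock, I need 75 × 2.5 / 22.5 = 8.3 µL each, including calibrators and blanks. It looks redundant beside a heat stop, but its job is keeping the column working. BEH Amide is said to deteriorate quickly without it, even at calcium levels like mine, and blurred isomers could give me falsely high numbers.

Is that an excess? Spinal fluid has roughly 1.2 mM calcium, so I get 0.12 + 1.2 × 25/75, about 0.5 mM. Magnesium still leaves the total near 1 mM.

Next come 10 minutes at 95 °C, a clearing spin, ultrafiltration and an equal volume of acetonitrile. I'll get 30 kDa regenerated cellulose plates, because polyethersulfone or polypropylene could fill my spectra with PEG-like peaks.

I'm relying on one laboratory's unquantified account, and calcium's guilt is assumed. I'll chart a pool's isomer resolution daily and use the old column to see whether EDTA costs me signal.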